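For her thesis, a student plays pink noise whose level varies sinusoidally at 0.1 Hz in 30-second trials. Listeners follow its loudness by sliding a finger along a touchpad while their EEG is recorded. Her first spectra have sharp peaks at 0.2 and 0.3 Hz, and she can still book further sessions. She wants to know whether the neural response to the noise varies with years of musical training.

Question 1: Which frequencies should enter each listener's score?

Answer: By default, only 0.1 Hz should. The act of rating can strengthen harmonics with little effect on the fundamental, so the usual harmonic sum could mostly measure touchpad tracking. She should present identical noise without rating and compare the conditions frequency by frequency. A harmonic qualifies only if it remains when nobody is rating, and its size must come from those runs. If she skips this control, she must describe the harmonics separately as possibly task-related and regard even the fundamental as provisional.

Question 2: How should she get from the recordings to the score?

Answer: She should high-pass no higher than about 0.02 Hz and inspect the traces. Rising loudness can evoke deflections lasting 0.5 to 2 seconds, and their regular return looks like an oscillation in a spectrum. To remove them, she smooths each trial s0 with a 0.5-second moving mean, giving s1. A 2-second median filter followed by a Gaussian (full width at half maximum of 1 second) turns s1 into s2. She retains s0 − s1 + s2. The windows can be adjusted but must match across conditions and stay far shorter than ten seconds.

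Using average-referenced data from a preselected cluster around Cz, she Fourier transforms each three-cycle trial without padding and averages log power to obtain L. The score is L(0.1) − [L(0.067) + L(0.133)]/2. She also computes coherence, |mean(exp(iφ))|, from the trial phases φ at 0.1 Hz.

Question 3: When may she correlate the scores with musical training?

Answer: She may do so once scores exceed zero across listeners and coherence exceeds what random phases produce. After cleaning, sound may meet neither test. She should then report no reliable response and resist falling back on the harmonics. Evidence is too sparse to say that slow sound never entrains, so her own checks must decide. Even a reliable score is unvalidated as a measure of hearing sensitivity.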